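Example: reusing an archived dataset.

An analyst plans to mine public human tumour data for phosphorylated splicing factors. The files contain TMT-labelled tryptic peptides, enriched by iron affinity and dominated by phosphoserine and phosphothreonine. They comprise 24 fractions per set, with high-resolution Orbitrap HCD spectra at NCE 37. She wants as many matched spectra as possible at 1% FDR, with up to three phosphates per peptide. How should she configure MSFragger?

Begin with the difference between the molecule that enters an instrument and the pieces that are recorded. Where fragmentation usually strips off a modification, models of the intact form explain little extra. Including them as a precaution can even cost identifications, probably because more candidates mean a higher passing score.

Here the precursor mass includes phosphate, while most fragments have lost it. A conventional variable-modification search would miss many spectra. A hybrid covering both retention and loss would recover most of those, but still give up some evidence that could belong to her splicing factors.

She should search phosphate solely as labile offsets. With TMT at this energy, that gives about 30% more matches than conventional searching and a few percent more than hybrid searching. Distinct phosphopeptides rise less, by around a tenth over conventional searching.

She keeps her TMT settings, removes variable phosphate, and enables labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. She then enables delta mass localization, sets the fragment remainder to −18.01056, and leaves neutral loss removal on. After reporting shifts as variable modifications and validating with Percolator, she assigns sites using PTMProphet in lability mode, without the phosphoric acid neutral loss.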